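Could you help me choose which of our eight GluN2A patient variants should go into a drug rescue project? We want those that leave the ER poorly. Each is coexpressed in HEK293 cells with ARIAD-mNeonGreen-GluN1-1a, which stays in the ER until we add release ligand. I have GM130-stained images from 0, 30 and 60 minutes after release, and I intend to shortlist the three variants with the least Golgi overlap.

That shortlist could reflect noise. Unlike GluN1/GluN3A, even wild-type GluN1/GluN2A can reach the surface within an hour without detectable Golgi buildup, so expect flat overlap curves.

Repeat the release for 60 minutes, keeping untreated controls, then fix and stain unpermeabilized cells with anti-mNeonGreen. Divide each cell's surface signal by its native mNeonGreen, both background-subtracted, and normalize to released wild type. Shortlist the lowest, using antibody uptake to exclude faster internalization.

Labs' findings differ, so first compare your wild type's Golgi curve with its surface delivery.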